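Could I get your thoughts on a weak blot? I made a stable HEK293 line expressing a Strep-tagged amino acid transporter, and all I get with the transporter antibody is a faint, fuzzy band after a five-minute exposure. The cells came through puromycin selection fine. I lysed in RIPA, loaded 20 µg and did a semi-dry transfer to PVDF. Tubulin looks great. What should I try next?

If you boiled the samples, try skipping that first, because transporters often aggregate and stick near the well. Compare fresh lysate in reducing sample buffer at 37 °C for 30 minutes with a boiled aliquot, alongside parental cells.

Transfer is my next suspect, since tubulin says little about hydrophobic proteins. Try wet transfer overnight at 30 V in the cold, with 10% methanol and 0.02% SDS. The fuzziness is probably glycosylation, so PNGase F should sharpen the band.

Probe a duplicate with anti-Strep, including a transient transfection as a positive control. A strong tag signal points to a poor transporter antibody. If only the transient sample is strong, your line expresses weakly, which puromycin resistance doesn't exclude. In that case, enrich on Strep-Tactin beads or screen single clones.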